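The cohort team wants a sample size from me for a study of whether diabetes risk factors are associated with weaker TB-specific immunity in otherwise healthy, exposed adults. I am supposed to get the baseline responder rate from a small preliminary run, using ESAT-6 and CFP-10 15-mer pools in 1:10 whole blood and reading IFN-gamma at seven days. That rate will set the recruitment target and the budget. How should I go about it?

A quick estimate from those pools could put the responder rate at a half or a third of what protein would show, and I would budget for far too many recruits. In week-long diluted blood, most exposed adults make little or no IFN-gamma to these peptides, despite their good performance in overnight ELISpot. The recombinant proteins produce much stronger responses.

My baseline should come from 1 mL cultures with protein at 5 µg/mL, and the main study must use the same format. I also need to avoid an inflated rate, since protein signal may not be wholly specific. I will include an irrelevant protein with matching preparation and similar endotoxin, and derive the cutoff from unexposed donors.

Findings on this vary from lab to lab. Before estimating anything, I will put both formats and the control through seven days with a few known responders and unexposed people, check the pools overnight, and resolve any signal in the negative controls. Unless the peptides hold up at day 7, I will calculate the sample size from the protein rate.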